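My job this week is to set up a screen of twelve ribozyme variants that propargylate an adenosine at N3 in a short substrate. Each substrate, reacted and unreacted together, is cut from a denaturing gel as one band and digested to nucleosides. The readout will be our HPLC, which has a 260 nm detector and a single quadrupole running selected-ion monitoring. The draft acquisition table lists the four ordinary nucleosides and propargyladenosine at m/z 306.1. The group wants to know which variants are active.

Before anything is injected, I must add m/z 296.1 as the main positive-ion channel. The instrument records only what I request, and the draft table could make every active variant look dead.

The reason is the gel. With propargyl on N3, water attacks C2 and opens the ring, and the formamide goes on to lose its formyl group during purification. What reaches the digest should be essentially all aminoimidazole, at 296.13. I will also monitor the formamide at 324.13 and keep the intact adduct at 306.12, though I expect little or none of either.

The UV detector would not rescue me. This product apparently absorbs poorly at 260 nm and can elute with guanosine, so a dip in adenosine might be all it shows.

I want to anchor the assignment with the parent ribozyme before screening. I will send unmodified substrate, a fresh crude aliquot and gel-purified product for intact masses. The three shifts to calculate are +38.02 Da for simple alkylation, +56.03 for hydration and +28.03 for deformylation. Crude should read +38 and purified +28. Seeing that 10 Da loss would argue against dimethylation or formylation as the source of +28.

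To rule out a damaged alkyne, I will click some undigested, purified product to biotin azide with copper and look for a gel shift. It ought to react.

Then I can run the twelve digests beside an unmodified control and score activity from the 296.1 peak. If a variant gives persistent 306.1, I will compare its retention time with N1, N6 and 2′-O standards, because it may be making one of those stable isomers.

The pathway is inferred, and its rate and the purification step behind it are unknown. If we swap gels for spin columns, I must examine all three channels afresh. Methyl or allyl donors would need their own three channels, since those adducts convert only partly.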